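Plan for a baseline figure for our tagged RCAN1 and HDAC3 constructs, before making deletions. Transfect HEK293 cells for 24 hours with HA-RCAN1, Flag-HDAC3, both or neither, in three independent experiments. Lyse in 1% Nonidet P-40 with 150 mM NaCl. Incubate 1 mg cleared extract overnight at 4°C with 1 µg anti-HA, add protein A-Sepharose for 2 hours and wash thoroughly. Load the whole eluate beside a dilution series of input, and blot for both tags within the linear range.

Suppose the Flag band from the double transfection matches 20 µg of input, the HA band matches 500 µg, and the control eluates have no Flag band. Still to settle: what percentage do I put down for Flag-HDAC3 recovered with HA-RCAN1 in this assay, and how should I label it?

Put down 2%, labelled "Flag-HDAC3 co-immunoprecipitated with HA-RCAN1 (% of input)". The whole eluate came from 1,000 µg of extract and its Flag band matches 20 µg, so recovery is 20/1,000. The control eluates have no Flag band, so there is no background to subtract.

Report HA-RCAN1 recovery alongside it as 500/1,000, or 50%. Dividing 2% by 0.5 gives 4%, which can be listed separately as "normalised to bait recovery" and will help when comparing deletions that precipitate with different efficiencies. The measured recovery remains 2%.

Could overexpression be driving the association? That would matter for a claim about the endogenous proteins, but this figure is a baseline for the tagged constructs, and the deletions will be tested under the same conditions. It does not change the number.

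For the legend, write: "Anti-HA immunoprecipitation from transiently co-transfected HEK293 cells. Recovery after washing was quantified against an input dilution series." Calculate the percentage for each of the three experiments, and plot the individual values with their mean and standard deviation.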